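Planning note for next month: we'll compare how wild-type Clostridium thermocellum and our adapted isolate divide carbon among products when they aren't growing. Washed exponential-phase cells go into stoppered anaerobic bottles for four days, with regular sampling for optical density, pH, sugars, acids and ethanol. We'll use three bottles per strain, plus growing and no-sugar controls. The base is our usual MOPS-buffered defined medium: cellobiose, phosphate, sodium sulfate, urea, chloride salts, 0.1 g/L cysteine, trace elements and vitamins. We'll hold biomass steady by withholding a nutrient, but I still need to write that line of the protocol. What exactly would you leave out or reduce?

The usual way to make resting cells is to omit nitrogen, which here means urea. Cysteine would leave less than a millimolar of nitrogen, so growth should be small. But a flat optical density would not tell me whether the method of arrest had itself changed the products.

That worries me in Clostridium thermocellum. It lacks a conventional pyruvate kinase and reaches pyruvate through pyruvate phosphate dikinase and the malate shunt, whose malic enzyme is activated by ammonium. The shunt generates NADPH, and the organism also disposes of carbon and electrons by secreting amino acids, notably valine. Removing urea would therefore alter both redox routing and a product outlet. An apparent strain difference could simply reflect different responses to ammonium loss.

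Withholding phosphate looks no better, because glycolysis here relies heavily on pyrophosphate and phosphorylated intermediates. Removing iron would compromise ferredoxin and hydrogenases, while vitamin withdrawal acts slowly and can affect fermentation cofactors.

Sulfur seems the cleaner choice, since its absence stops net protein synthesis while leaving nitrogen and phosphate available. Dropping sulfate alone would not work, because 0.1 g/L cysteine supplies enough sulfur for substantial growth. Dropping cysteine alone would leave sulfate, which this organism can assimilate. Both have to fall, although cysteine is also the reductant. A tenth of the usual amount provides only about 2 to 3 mg/L sulfur, which may permit some early growth before arrest.

I am reasonably, though not completely, sure this will distort partitioning least. I would write: "Wash and resuspend cells in medium without sodium sulfate and with cysteine reduced to 0.01 g/L, keeping urea and phosphate unchanged." I would deoxygenate that medium thoroughly, given the smaller reductant reserve, and calculate yields only over the interval after optical density stops rising.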